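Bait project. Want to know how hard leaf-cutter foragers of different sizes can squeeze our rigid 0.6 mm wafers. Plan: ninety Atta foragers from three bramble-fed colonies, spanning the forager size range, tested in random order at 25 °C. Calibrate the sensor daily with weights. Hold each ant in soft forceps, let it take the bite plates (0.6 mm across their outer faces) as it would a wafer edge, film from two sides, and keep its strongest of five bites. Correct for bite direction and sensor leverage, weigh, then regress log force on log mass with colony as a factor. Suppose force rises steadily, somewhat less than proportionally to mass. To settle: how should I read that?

The force you care about passes from the closer muscles through the mandibles into a rigid 0.6 mm wafer, so I am asking whether the sensor receives that same force. My first concern is gape. A small ant must open her mandibles through a wider angle than a large one to take the same plates, which changes both muscle length and leverage. That could distort the slope if you wanted each ant's maximum at her best opening. But your wafers impose the same opening as the plates, so any handicap belongs in the answer, and adjusting it away would make the result less relevant.

Force could also go unrecorded when an ant bites obliquely or at a different point along the plate, and both could vary with size. Two camera views and your direction and leverage corrections address that, while daily calibration covers drift. Fixed temperature and random order make changing conditions an unlikely source of the trend.

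Restrained ants may bite defensively, and some may not try hard. Keeping the strongest of five is reasonable for asking how hard they can squeeze, though it won't tell you how hard they choose to squeeze bait. Gut contents add some noise to mass, which can flatten a slope, but that should be small against the wide size range of Atta foragers.

As for the slope, a value below one does not mean large ants underperform. Geometrically similar animals would give about two thirds, since muscle force depends on cross-sectional area.

I would go ahead as planned and read the result as showing that larger foragers squeeze a 0.6 mm wafer harder in absolute terms, while delivering somewhat less force per unit body mass. I am fairly confident that the risk of an artefact is low for this thickness, temperature and size range.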